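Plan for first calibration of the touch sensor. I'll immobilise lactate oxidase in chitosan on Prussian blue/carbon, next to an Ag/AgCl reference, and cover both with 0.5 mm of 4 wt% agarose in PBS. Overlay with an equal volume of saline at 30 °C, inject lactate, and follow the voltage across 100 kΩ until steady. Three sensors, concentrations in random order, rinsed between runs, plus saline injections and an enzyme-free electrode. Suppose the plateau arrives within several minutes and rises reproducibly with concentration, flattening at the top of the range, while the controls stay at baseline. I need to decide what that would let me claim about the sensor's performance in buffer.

My first thought is whether the agarose holds lactate back. At 4%, its pores are still tens of nanometres across, far larger than lactate, so diffusion should be only modestly slower than in water. I estimate roughly five minutes as the diffusion timescale across 0.5 mm, which fits the plateau. The gel would need to slow transport severalfold to disrupt these readings, and that is unlikely.

Next I consider the flattening. It could reflect enzyme saturation, oxygen supply or the limited voltage the cell can drive across the resistor. That would matter if I wanted an intrinsic enzyme constant, but an empirical calibration holds whichever is responsible. Flat saline and enzyme-free controls argue against injection artefacts, and random order argues against drift or carryover.

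I could therefore claim a reproducible, enzyme-dependent lactate response in buffered saline at 30 °C, settling within several minutes and usable over the rising part of the curve. I would report sensitivity, working range and agreement among the three sensors for this gel and 100 kΩ load, using final concentrations that count both gel and overlay volumes. Performance during an actual touch would need its own test.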